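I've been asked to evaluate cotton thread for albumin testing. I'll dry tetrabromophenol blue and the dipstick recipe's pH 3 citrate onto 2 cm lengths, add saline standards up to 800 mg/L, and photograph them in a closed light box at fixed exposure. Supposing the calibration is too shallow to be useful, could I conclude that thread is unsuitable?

Changing illumination is the obvious worry, but the box and fixed exposure deal with that.

What bothers me is judging a new support at one borrowed pH. Once reagents are dried and rewetted, their pH need not be that of the stock, and a recipe's optimum may not survive the move. On filter paper, this dye responds two to three times more steeply at pH 4 than at pH 3, for unsettled reasons. I can only suspect the same of thread, but I might be blaming the cotton for an overly acidic buffer.

So I couldn't conclude that yet. I'll dry 5 mM dye and 100 mM citrate separately, and run triplicate calibrations at pH 3, 4 and 5 in one session, reading red intensity at 15 minutes. I'll choose on slope, linear range and detection limit, even if the winning blank isn't yellow. Then I'll vary citrate strength, since an excess can flatten the response, before passing judgement on thread.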